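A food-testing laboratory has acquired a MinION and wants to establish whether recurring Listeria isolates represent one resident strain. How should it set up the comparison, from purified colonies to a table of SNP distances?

The laboratory should sequence each isolate to at least 60×, ideally 100×, and call SNPs against a closely related genome from its own collection.

- Grow single colonies overnight in BHI and extract with a Gram-positive protocol, including lysozyme at 20 mg/ml for 30 to 60 minutes at 37 °C. Include one duplicate extraction and, ideally, a few isolates with Illumina data to validate the calls in Listeria.
- Run 12 to 24 isolates per R10.4.1 flow cell with V14 rapid barcoding. Keep the POD5 files and basecall with Dorado's current SUP model.
- Assemble with Flye, polish with Medaka's bacterial model and assign MLST types. Different clonal complexes are different strains.
- Within each group, map reads to the best assembly with minimap2 and call haploid variants with Clair3. Run BCFtools too, since Clair3's `--haploid_precise` may drop real SNPs it mislabels as heterozygous. Recount bases at both callers' sites in every isolate.
- Build a consensus for each isolate, masking prophages, repeats where reads do not map uniquely, sites with mixed read counts and positions below 20×, then run snp-dists on the alignment.

The duplicates should show zero differences. Isolates within about 20 SNPs, recovered months apart, support a resident strain, although repeated introduction from one supplier can look identical.

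Some Listeria lineages carry methylation that causes reproducible false SNPs, so require support from both strands. For borderline distances, cross-check with the polished assemblies and use PCR barcoding, which removes methylation. Outsourced Illumina sequencing is better for occasional isolates or regulatory decisions, and cgMLST is better for comparing with public health laboratories.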